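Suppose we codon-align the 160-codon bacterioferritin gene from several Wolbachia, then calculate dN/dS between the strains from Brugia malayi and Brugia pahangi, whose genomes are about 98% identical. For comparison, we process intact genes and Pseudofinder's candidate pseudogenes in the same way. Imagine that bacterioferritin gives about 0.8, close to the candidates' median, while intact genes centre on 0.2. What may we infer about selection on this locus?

A dN/dS near 0.2 means that amino acid changes accumulate at about a fifth of the synonymous rate, as expected under purifying selection. A value approaching 1 is what we expect when that constraint weakens. Bacterioferritin, at 0.8, resembles the candidate pseudogenes.

We might wonder whether synonymous sites have changed so often that we are undercounting their substitutions and inflating the ratio. That becomes serious when dS approaches or exceeds one substitution per site. These genomes differ at only about 2% of positions, so even with the differences concentrated at synonymous sites, dS should be roughly 0.05. Very few sites will have changed twice, and standard estimators correct for those. Saturation cannot turn 0.2 into 0.8 here, and the intact genes, which have been diverging for just as long, give the expected low value.

The same small divergence does set the precision of our estimate. A gene of 160 codons has 480 bases, so at the genome average it would hold roughly ten differences. With about three nonsynonymous sites for every synonymous one, a ratio of 0.8 corresponds to something like seven amino acid changes and three silent ones. A typical intact gene with ten differences would have about four and six. A split as skewed as ours would arise by chance in roughly one such gene in twenty, which makes it suggestive without being decisive. We should therefore report the counts alongside the ratio.

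We may infer that bacterioferritin is a reasonable candidate for relaxed purifying selection in these Brugia symbionts, and that its elevated ratio is not a product of saturation. With so few substitutions, that inference is tentative, and it stops short of establishing that the gene has lost its function.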